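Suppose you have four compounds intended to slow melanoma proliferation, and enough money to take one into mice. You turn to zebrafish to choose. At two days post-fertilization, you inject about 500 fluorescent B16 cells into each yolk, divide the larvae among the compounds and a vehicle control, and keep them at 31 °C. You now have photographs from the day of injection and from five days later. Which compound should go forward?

Most people would fit a growth rate between the two photographs and pick the lowest. But that rate mixes proliferation with loss, so your winner might simply be the compound that hastens clearance.

Think about what the controls are doing. For B16 under these conditions, expect burden to reach roughly 170 percent of baseline by day three, or 250 percent for tumor-repopulating cells selected in soft fibrin. Then, when the fish are five to six days old, it plunges. Your second photograph comes after that. Dexamethasone prevents the plunge, which suggests host rejection, although such a broadly acting drug cannot tell us which cells are responsible.

Should you just photograph on day three? No, because experience varies among laboratories. Cells in yolk can expand, sit still, or dwindle, even when they grow well elsewhere. You have to find out what yours do.

Begin by defining burden, B, as projected tumor area times mean fluorescence, summed over all deposits, and verify that it is proportional to known injected cell numbers. Next, inject one batch of cells into the yolk in some larvae and the perivitelline space in others, at the same temperature. Image every day, and plot 100 times B(t)/B(0) against both larval age and time since injection.

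Choose a site where controls actually grow. If they peak, lock in that day before testing the compounds again. Rank on net growth, B(peak)/B(0), and report persistence, B(final)/B(peak), separately. Without a peak, use B(final)/B(0).

If burden falls, run dexamethasone against vehicle at a dose your pilot shows is tolerated. Should it still fall, check that the drug is active, the fish are healthy, and the reporter is still expressed.

Finally, count distant foci, because a shrinking graft can keep spreading. If vessel exit matters, inject pericardially and divide extravasated area by total tumor area in the tail at twelve hours, before much division occurs.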